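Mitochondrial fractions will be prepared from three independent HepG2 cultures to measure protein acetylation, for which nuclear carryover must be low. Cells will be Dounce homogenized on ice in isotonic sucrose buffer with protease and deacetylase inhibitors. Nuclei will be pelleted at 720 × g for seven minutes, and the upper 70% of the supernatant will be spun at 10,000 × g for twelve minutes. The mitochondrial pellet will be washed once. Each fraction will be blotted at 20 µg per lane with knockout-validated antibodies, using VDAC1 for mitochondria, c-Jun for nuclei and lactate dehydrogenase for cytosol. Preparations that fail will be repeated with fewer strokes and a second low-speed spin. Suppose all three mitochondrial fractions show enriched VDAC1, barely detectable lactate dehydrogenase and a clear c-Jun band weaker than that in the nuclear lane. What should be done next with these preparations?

Enriched VDAC1 tells me that mitochondria were recovered, and the near absence of lactate dehydrogenase tells me that the wash removed most soluble protein. The c-Jun band is therefore unlikely to be leftover supernatant, and knockout validation makes a cross-reaction unlikely too. I accept that some c-Jun is sedimenting at 10,000 × g. Its being weaker than the nuclear band is little comfort, because histones are so heavily acetylated that modest carryover could distort my measurement.

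But does this c-Jun come with nuclear material? Douncing can break nuclei into fragments that escape the slow spin and land with the mitochondria. Isotonic buffer and taking only the upper 70% of the supernatant reduce carryover without excluding that. On the other hand, c-Jun is a mobile transcription factor, made in the cytoplasm and not permanently fixed to chromatin. A pool associated with mitochondria or other membranes in this crude pellet, whether in life or after lysis, would give the same band. Antibody validation identifies the protein without establishing where it came from, and three matching preparations fit either explanation.

The difference matters for the remedy. If nuclear fragments are responsible, fewer strokes and another slow spin should help. If c-Jun is travelling with the mitochondria themselves, I would break fewer cells, lose more mitochondria and still see the band. I could discard three good preparations and then fail their replacements for the same reason. Fragments should bring chromatin or nuclear lamina with them, so I can distinguish these cases using material I already have.

I cannot yet say that the preparations are clean, but I am confident that c-Jun alone is insufficient to fail them. I will hold them frozen and blot aliquots for histone H3 and lamin B1, beside a dilution series of the nuclear fraction so that a faint or absent band has a scale. If both are negligible, the acetylation measurements go ahead. If either shows substantial carryover, I will repeat with fewer strokes and the second spin.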